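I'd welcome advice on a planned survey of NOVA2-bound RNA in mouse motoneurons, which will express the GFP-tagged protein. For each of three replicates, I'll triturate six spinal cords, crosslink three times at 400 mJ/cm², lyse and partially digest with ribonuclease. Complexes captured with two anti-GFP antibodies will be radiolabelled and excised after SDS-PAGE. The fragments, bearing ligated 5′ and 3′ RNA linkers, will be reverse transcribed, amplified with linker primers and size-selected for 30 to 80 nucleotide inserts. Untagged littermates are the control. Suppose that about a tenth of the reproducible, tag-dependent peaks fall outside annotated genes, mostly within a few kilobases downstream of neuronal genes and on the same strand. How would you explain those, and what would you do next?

Let's start with what CLIP relies on. It was developed on NOVA in mouse brain, and needs tissue that ultraviolet light can penetrate and a protein that crosslinks to RNA. Triturated spinal cord gives us both. The analysis also assumes that annotated gene ends match real transcript ends, and here motoneurons fit less well. Neurons often use distal polyadenylation sites, extending 3′ UTRs by kilobases, and a minority cell type's extensions are easily missed in annotation.

Could we be sequencing contaminating DNA instead? It would have to accompany the complex through immunoprecipitation and a denaturing gel, then acquire both RNA linkers to be amplified. To explain a tenth of our peaks, it would also have to recur at the same sites, depend on the tag and match the neighbouring gene's strand. Genomic DNA has no reason to show that strand preference, so we can set it aside.

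A more credible alternative is nascent RNA, because polymerase continues beyond the cleavage site and much NOVA2 is nuclear. That would give us the same position and strand. These downstream products are short-lived, so we'd expect them to explain a minority, although NOVA's abundant intronic binding shows that transient RNA can be captured.

So we'd read these as real NOVA2 sites, mostly in unannotated 3′ UTR extensions. Next we'd check for YCAY clusters, look for continuous stranded RNA-seq coverage from the last exon through each peak, and use 3′-end sequencing to find a polyadenylation site beyond it. For a few genes, we'd confirm the connection by RT-PCR with a no-RT control and 3′ RACE, or by northern blot. Peaks within connected, polyadenylated transcripts can be reassigned to the upstream gene, while those covered only in nuclear RNA, with no distal end, point to readthrough.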